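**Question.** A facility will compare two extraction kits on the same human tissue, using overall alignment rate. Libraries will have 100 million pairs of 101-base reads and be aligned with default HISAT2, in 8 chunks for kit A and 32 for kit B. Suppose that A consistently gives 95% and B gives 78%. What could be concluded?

**Model answer.** The two sets are divided differently, which can matter whenever a tool draws on earlier input to handle later input. HISAT2 does so with splice sites. Finer chunking causes some multimapped reads to be labelled unique, probably because undiscovered junctions conceal their other placements.

To mislead, however, this needs a comparison that depends on how or where aligned reads are placed. Overall alignment rate counts unique and multimapped reads alike, and shifts by less than 0.1 percentage point over this range. The relabelling may well occur, but it cannot explain 17 points.

Kit B's libraries therefore contain a substantially smaller share of alignable reads, and the facility can report this without realigning.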